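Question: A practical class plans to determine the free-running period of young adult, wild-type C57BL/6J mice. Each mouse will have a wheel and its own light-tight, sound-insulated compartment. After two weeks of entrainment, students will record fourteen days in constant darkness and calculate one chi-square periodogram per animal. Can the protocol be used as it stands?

Model answer: Neighbours might disturb one another's activity, but the insulated compartments answer that concern. The design also relies on one output, scored once over a fairly short span. Where a clock is impaired, that can conceal a gradual breakdown or a disagreement between outputs. Mice lacking Bmal1 in vasopressin neurons, for example, usually retain faint home-cage rhythms but can lose wheel rhythms after 10–20 days in darkness. With the cause unknown and results mixed across laboratories, users of such mutants should check for it.

That problem requires a weakened rhythm, and these animals have intact clocks. Young wild-type mice of this strain sustain crisp wheel rhythms for many weeks in darkness, so a fortnight represents them well. The class should run the protocol unchanged, read the period from each periodogram peak, and expect values slightly under 24 hours.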